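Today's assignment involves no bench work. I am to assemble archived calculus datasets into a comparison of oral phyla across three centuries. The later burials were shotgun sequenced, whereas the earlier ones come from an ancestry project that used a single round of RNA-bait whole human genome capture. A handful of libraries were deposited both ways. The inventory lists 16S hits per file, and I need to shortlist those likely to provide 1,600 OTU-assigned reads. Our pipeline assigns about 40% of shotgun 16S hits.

One cutoff of 4,000 hits would be convenient, but it would admit captured files that deliver only around 800 assigned reads. I would then lose mostly early burials at rarefaction. Capture can halve the assignable fraction, and the metadata will not warn me: 16S percentages can look ordinary, with human reads below 1% and human fragments longer than before.

I therefore want two cutoffs. Expected yield is hits × 0.40 × r, with r being the assignment rate relative to shotgun. Shotgun files have r = 1 and need 4,000 hits. Captured files start at r = 0.5 and need 8,000.

That half is only loosely established, which makes the libraries deposited both ways my first job. Reprocessing them identically and dividing captured by shotgun assignment rates will give me this archive's r. I will count duplicates too, in case copies inflate the inventory.

Next I will subsample those pairs to matching assigned counts. I expect their phyla to agree closely, and if so I can proceed. Any claim about genera, diversity or function would need further checks.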